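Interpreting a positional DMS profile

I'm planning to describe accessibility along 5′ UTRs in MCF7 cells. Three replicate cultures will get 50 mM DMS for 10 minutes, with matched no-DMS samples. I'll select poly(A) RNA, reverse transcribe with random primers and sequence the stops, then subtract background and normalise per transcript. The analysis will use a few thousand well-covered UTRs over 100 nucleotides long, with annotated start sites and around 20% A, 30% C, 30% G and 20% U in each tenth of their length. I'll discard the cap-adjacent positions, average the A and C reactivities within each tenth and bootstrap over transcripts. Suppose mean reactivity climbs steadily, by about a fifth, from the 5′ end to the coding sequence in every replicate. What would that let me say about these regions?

During treatment, DMS enters cells rapidly and marks exposed A and C bases. Ten minutes also stresses the cells, so the profile averages over that exposure. However, sparse methylation leaves most of each leader untouched, and stress would have to remodel thousands of leaders in the same direction to create this slope, which is unlikely.

Adenines generally yield more stops than cytosines, so a changing mixture could mimic a gradient. Even with a threefold difference in signal, a rise of a fifth would require A to climb from 40% to about 58% of scored bases. It stays near 40% throughout, which dismisses this explanation, and GC content is also constant.

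Some molecules may start downstream of the annotated site and contribute no stops to the first bins. This would matter if roughly a sixth lacked those positions. Using well-covered leaders and trimming cap-adjacent positions reduces the risk, and run-off stops in the no-DMS samples allow leaders with substantial internal starts to be excluded.

The result would support saying that A and C bases in these UTRs are, on average, progressively more accessible towards the coding sequence, independently of base composition. Less pairing is a reasonable interpretation, although protein protection may contribute, and individual UTRs need not follow the average.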